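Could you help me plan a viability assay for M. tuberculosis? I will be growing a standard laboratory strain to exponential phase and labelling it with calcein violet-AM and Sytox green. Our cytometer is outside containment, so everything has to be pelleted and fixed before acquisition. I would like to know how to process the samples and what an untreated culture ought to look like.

Plan on about 90–95% calcein-only cells and no more than about 5% Sytox-only. Neither the envelope nor the fixative causes much loss, so please do not settle for 60–70% on those grounds.

Freshly dissolve a vial of calcein violet-AM in 25 µl DMSO. Use 0.5 µl per 100 µl of dilute culture, with 0.2 µM Sytox, for one hour at 37°C in the dark. Spin at about 2,900 × g for two minutes and fix in buffered 4% formaldehyde for 30 minutes. Your facility must validate inactivation before anything leaves containment.

Collect calcein at 450/50 from the 405 nm laser and Sytox at 530/40 from the 488 nm laser. Let unstained cells define calcein positivity, but shape the live gate's Sytox side around the untreated, dual-stained cluster. Ordinary quadrants can mistake its background for damage. Heat-killed, dual-stained cells mark the dead gate.

Should your baseline disappoint, review the gates and then culture age, because older cells become double-positive. These expectations rest on H37Rv in one laboratory, so try a young culture of your strain first.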